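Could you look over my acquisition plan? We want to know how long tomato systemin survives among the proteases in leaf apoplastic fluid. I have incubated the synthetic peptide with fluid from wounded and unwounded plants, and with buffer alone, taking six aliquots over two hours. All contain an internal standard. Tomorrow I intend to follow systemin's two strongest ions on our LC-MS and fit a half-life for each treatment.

Add ions for oxidized systemin before you run. Its methionine can take up oxygen while the backbone stays whole, and your plan would score that as digestion. Such material can approach half the total in two hours.

Scan your earliest and latest aliquots, then monitor every full-length form, adding 15.999/z to the m/z per oxygen at charge z. Sum the unmodified and oxidized areas, divide by the internal standard area, and normalize to time zero. Do this for every aliquot. Subtracting the buffer control is unreliable because each leaf preparation may promote oxidation differently.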